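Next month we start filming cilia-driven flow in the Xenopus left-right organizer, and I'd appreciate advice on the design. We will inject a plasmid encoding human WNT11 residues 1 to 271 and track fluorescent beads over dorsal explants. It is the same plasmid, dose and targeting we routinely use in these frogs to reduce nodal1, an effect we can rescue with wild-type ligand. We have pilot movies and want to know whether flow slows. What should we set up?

A truncated Wnt's potency depends on the particular protein and where it ends, so an endpoint newly copied between orthologs needs comparing with its neighbors. Your exact construct already gives rescuable inhibition in these frogs at this dose. Use it as it is, with no further truncations.

Split each clutch into empty-vector, inhibitor and rescue groups, keeping total DNA equal. Include a lineage tracer and decide beforehand to exclude embryos in which it misses the organizer. Keep some siblings for your usual nodal1 stain to confirm that the day's injections worked.

Film stage-matched explants at the same temperature and frame rate, and track beads without knowing the treatment. Calculate one median speed and one directionality value per explant, because beads over the same tissue are not independent replicates. Compare groups with clutch as a blocking factor, and take sample sizes from the variation in your pilot movies.

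Record organizer size and shape as well, since altered tissue can slow flow. A decrease that wild-type ligand reverses would support a specific effect.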